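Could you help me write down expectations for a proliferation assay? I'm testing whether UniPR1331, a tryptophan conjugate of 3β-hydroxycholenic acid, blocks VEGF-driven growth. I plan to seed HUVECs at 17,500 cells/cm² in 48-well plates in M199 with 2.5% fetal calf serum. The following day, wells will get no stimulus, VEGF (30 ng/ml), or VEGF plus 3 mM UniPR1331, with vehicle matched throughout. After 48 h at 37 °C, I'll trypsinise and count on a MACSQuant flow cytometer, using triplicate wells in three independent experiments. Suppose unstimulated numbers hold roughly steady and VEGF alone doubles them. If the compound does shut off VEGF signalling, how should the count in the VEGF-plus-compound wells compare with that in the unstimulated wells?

At 3 mM, expect the count to fall well below that in the unstimulated wells, probably with few intact cells left, whether or not the compound blocks VEGF signalling. Please check whether you meant 3 µM.

A selective block would remove the VEGF-driven doubling and leave the count near the unstimulated level, or about half that with VEGF alone. That prediction requires the cells to tolerate the compound. UniPR1331 is a hydrophobic steroid carrying an amino acid, making it an amphiphile similar to a bile acid conjugate. A 3 mM dose is roughly 1.7 mg/ml, hundreds of times the micromolar concentrations appropriate for this kind of inhibitor. Much of it may precipitate, and what dissolves is likely to damage membranes and detach or kill HUVECs over 48 hours. The albumin in 2.5% serum, roughly 10 µM, can bind very little of that dose.

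Matching the vehicle will not account for toxicity from the compound itself, and precipitate or debris could register as events on the cytometer. The result would therefore tell you little about VEGF signalling.

I would run a series from about 0.3 to 30 µM, include compound without VEGF at each dose, and count with a viability dye. The result that supports your hypothesis is a dose that brings VEGF-treated counts back towards baseline while leaving unstimulated cell numbers and viability unchanged.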